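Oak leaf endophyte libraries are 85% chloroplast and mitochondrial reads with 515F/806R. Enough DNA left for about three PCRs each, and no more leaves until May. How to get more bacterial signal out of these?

I'd add plastid and mitochondrial PNA clamps (pPNA and mPNA), which block host amplification while keeping your primers. Check them against your host reads before ordering, since mismatches weaken blocking. Start with 0.75 µM each and add 10 seconds at 78°C before annealing in every cycle.

To save DNA, optimise on diluted existing libraries, then confirm by sequencing a pool of tiny extract aliquots. Include blanks, because contaminants become more prominent once host is suppressed.

If clamping disappoints, use 799F/1193R, which largely avoids chloroplasts, and gel purify the roughly 400 bp bacterial product (plus adapters) away from the larger mitochondrial band. Switch all samples together, as primer biases differ.

You could also sequence the existing libraries deeper without spending any DNA. At 100,000 reads each, you'd keep about 15,000.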